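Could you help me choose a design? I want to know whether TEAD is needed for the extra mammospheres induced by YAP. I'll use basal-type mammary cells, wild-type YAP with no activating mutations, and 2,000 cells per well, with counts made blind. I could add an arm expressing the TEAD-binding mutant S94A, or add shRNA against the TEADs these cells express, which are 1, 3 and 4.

Many would worry about hyperactive YAP inflating counts through anchorage-independent growth, but your construct has no activating mutations.

I would think harder about asking an edited protein to be normal in every respect but one. Residues commonly serve several purposes, and a change aimed at one can spoil the others. In yeast, GFP stripped of lysines to protect it from a disposal pathway also turns out to be scarce, possibly because it no longer folds well, which makes it a poor reporter.

Your mutant has its own side effect, though a protein blot won't expose it: it associates less well with serum response factor, which these spheres depend on. The extra spheres would disappear, and you would report a need for TEAD that the experiment never isolated.

Choose the shRNA. Because S94A compromises both partners, it can abolish sphere induction even though lowering TEAD itself increases it. Set up four groups, pairing vector or wild-type YAP with control or combined TEAD1/3/4 shRNA. Make sure that expression of the TEAD targets CYR61 and ANKRD1 has dropped. Subtract vector counts from YAP counts within each shRNA background, and look at the raw counts for shifts in baseline. Conclude that TEAD is needed only if knockdown removes YAP's advantage without making the cells sick.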